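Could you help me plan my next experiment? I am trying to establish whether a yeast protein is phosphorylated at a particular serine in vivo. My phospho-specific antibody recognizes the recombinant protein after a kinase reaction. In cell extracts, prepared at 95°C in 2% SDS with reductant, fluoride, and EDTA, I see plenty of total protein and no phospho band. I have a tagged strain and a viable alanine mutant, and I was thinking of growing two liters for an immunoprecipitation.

Hold off on the large culture until you have tested your extraction. Hot SDS lysis can eliminate a phospho-specific signal while total protein remains, even with those inhibitors. An immunoprecipitation from that extract could inherit the problem. Your recombinant control never went through lysis, so it cannot reveal such a loss or put a ceiling on cellular phosphorylation.

1. Harvest one culture as two equal pellets at 4°C, and freeze both immediately in liquid nitrogen.
2. Extract the first by your current protocol.
3. Take up the second in about 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF, and protease inhibitors. If you need denaturing conditions, use 8 M urea.
4. Beat it with 0.5 mm glass beads for roughly three one-minute bursts, chilling in between. Aim for 5 µg of protein per µl.
5. Mix this lysate with SDS loading buffer. Keep half unheated and give half five minutes at 95°C.
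6. Run about 50 µg of all three preparations on one gel and probe with both antibodies. Compare phospho-to-total ratios, remembering that they are not occupancies.

A band confined to bead lysates means your negative depended on preparation. If the heated half loses it, stop heating your samples. If both halves keep it, suspect something else about the hot extraction. If everything is blank, add phosphorylated recombinant protein before lysis to check recovery, and then consider enrichment and growth conditions.

Any new band should shift in your tagged strain and be missing from both the alanine mutant and excess unphosphorylated recombinant protein. Phosphatase treatment adds another check.

This advice rests on qualitative evidence for a single site and antibody, and the heating split and spike-in are unvalidated diagnostics. Most phosphoserines survive brief boiling, while native lysates can retain phosphatase activity, so stay with hot SDS if it matches or beats the alternative.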